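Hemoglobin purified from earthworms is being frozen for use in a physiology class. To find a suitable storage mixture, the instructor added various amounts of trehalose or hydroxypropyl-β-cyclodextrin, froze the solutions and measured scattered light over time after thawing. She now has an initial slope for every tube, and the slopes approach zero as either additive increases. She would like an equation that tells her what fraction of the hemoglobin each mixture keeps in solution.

Begin with a mass balance. Freezing and thawing move a fraction f of the protein into large aggregates before the detector starts. The signal is then roughly I = c[(1 − f)s + fS], where c is total concentration, and s and S are the scattering per unit mass of dissolved and aggregated protein.

With f fixed, the slope is dI/dt = cf(dS/dt). It vanishes if f is zero, but also if the aggregates stop growing, even with f close to one. No equation can therefore turn her slopes alone into recovery.

Centrifugation isolates f by removing the aggregates. Supernatant absorbance A is proportional to c(1 − f), while the absorbance A₀ of matched, never-frozen hemoglobin is proportional to c. Dividing gives f = 1 − A/A₀.

She should use a spin that clears aggregates while leaving this very large native protein in solution. She should then measure f from well below 1 mM additive up to tens or hundreds of millimolar, and adopt a mixture where it reaches zero. That may require far more additive than flattening the slope does. Oxygen binding needs its own test.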